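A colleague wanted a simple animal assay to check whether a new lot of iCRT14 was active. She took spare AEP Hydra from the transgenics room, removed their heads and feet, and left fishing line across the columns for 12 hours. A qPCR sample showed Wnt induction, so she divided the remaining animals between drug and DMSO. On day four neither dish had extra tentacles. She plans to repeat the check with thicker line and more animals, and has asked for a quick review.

The change most likely to rescue this assay is to replace AEP with Basel. AEP forms essentially no ectopic heads after this injury, so the drug had nothing to reduce. More animals will not fix that, and the result says nothing about the new lot.

The qPCR was misleadingly reassuring. Wounding raises Wnt genes in AEP as well as in Basel and 105, the strains that do form ectopic structures. It confirms only that the tissue responded to injury.

The repeat should go as follows.

1. Obtain Basel, the best characterized strain for this purpose, or use 105.
2. Run a drug-free pilot. Remove the head and foot, impale the middle of the column transversely straight away, and leave the line for 12 hours.
3. Include impaled intact animals as a negative control, and an immediate-withdrawal group to check the effect of duration. Include the AEP stock too, since evidence for the strain difference is limited. If Basel responds in her hands and AEP does not, her technique is unlikely to be at fault.
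4. Count ectopic tentacles per animal four days after injury, and choose group sizes from those counts.
5. Repeat with the responsive stock, letting animals recover in 5 µM iCRT14 from the new lot or in 0.05% DMSO. Add a trusted lot if one is available.
6. Judge the lot only if the DMSO animals grow ectopic tentacles. Active drug should reduce their number.

She should keep the transverse wound, which is simpler. Lengthwise threading also requires cutting off the oral half after the 12 hours, because the regenerating oral end suppresses an aboral head. Omitting that cut could leave her solvent group blank again, even with Basel.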